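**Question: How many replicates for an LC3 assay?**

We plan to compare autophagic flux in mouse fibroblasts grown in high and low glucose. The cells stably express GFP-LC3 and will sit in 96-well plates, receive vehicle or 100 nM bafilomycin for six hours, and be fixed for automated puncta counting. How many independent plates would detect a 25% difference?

**Best answer**

Before calculating that, ask whether the difference between inhibited and uninhibited wells belongs to a single process. As exposure grows, inhibitors can reach other processes that move the same signal. High doses of the cell-cycle inhibitor atirmociclib, for instance, make some proliferation proteins rebound while growth stays blocked, probably because it reaches related enzymes.

Bafilomycin affects acidic compartments besides lysosomes, and your reporter can mark aggregates and other membranes. Extra spots would overstate flux, perhaps unequally in your two media, and more plates would just make that bias more precise. A related inhibitor alters counts in autophagy-deficient amoebae; for your fibroblasts it's only a suspicion.

Settle it by including matched cells unable to form autophagosomes, such as a FIP200 knockout with the same reporter, in a time course. Try drug and vehicle at half an hour, then one, two, four and six hours, in both media. Your earliest usable time shows lysosomal impairment and reliable wild-type accumulation. Your latest precedes any drug-induced change in the knockout, even if that means incomplete inhibition. Choose one time for both media, and calculate replicates from the between-experiment variance there.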